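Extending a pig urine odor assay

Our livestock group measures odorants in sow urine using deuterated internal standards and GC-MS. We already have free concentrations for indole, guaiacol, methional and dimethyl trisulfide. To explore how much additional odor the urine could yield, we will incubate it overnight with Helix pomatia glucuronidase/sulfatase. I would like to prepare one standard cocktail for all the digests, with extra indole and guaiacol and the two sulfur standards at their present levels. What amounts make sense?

Best answer: Measure the increase for all four compounds before making that cocktail. In human urine, this enzyme preparation can lift methional and dimethyl trisulfide by an order of magnitude, although neither offers an obvious place for conjugation. Indole and guaiacol can rise several hundredfold. Even the human figures are tentative, and pigs need their own.

Split urine from several sows into untreated and digested portions. After incubation, spike replicate digests with the sulfur standards at, say, one, ten and fifty times the free amount. Bracket indole and guaiacol more widely, up to about a thousand times. Use whichever replicate gives an analyte-to-standard ratio between 1:5 and 5:1, and divide the treated concentration by the untreated one.

Your routine spike is then free concentration × urine volume × the median of those factors. Keep spare urine for animals that fall out of range.

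Include incubations without enzyme, without urine, and with azide to check for aging, reagent background and bacterial activity. An increase alone does not establish that a conjugate was present.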